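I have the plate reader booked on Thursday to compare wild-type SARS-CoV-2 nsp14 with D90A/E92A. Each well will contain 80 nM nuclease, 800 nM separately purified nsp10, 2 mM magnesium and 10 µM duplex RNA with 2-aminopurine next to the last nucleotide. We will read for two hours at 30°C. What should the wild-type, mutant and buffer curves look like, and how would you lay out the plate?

Expect an early plateau from wild type and a flat buffer trace, but leave the mutant prediction open. It has been seen to lag and then climb slowly with nsp10 in this kind of assay, and a related coronavirus mutant can keep some activity. Other groups see no cleavage by FRET or gels, even with generous enzyme. Nobody knows why, so treat Thursday as your own test.

Give the same RNA to six sets of wells: buffer, nsp10 alone, wild type alone, mutant alone, wild type with nsp10, and mutant with nsp10. Keep each protein's concentration constant wherever it appears. Without the single-protein wells, you could wrongly dismiss a rise as RNase. If one component rises about as fast as its mixture, suspect contamination. If only the mixture rises, intrinsic catalysis is supported, though wild-type carryover could look the same.

Keep the full two hours, because releasing your reporter takes two cuts and slower catalysis should lengthen the lag. Use the buffer wells as zero, and compare lags and subsequent slopes per unit enzyme. Then test that batch on a gel, and state whether you detected activity, under what conditions and with what detection limit.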